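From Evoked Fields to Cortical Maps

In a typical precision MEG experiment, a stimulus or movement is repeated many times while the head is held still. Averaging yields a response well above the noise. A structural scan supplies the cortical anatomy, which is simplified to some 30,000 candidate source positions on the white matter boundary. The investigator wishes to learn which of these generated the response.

Each source needs a direction, conventionally the mesh normal. Since simplification distorts the mesh, borrowing full-resolution normals or averaging them locally seems an obvious repair. The resulting adjustment is only about 10°, however, and errors under approximately 15° are effectively invisible to MEG. Model evidence is unlikely to rise.

A more productive choice is the link vector, which spans the gray matter from a white vertex w to its corresponding pial vertex p. It typically lies 25° from the normal and does not assume that columns leave the boundary perpendicularly.

To construct it, delete the same vertices from both surfaces and give them a shared triangulation. Leave the sources at w, orient them along (p − w)/‖p − w‖, and recalculate the forward model. Then invert identical data with links and with normals, treating a free energy difference beyond 3 in either direction as meaningful.

This check matters because support is still narrow and does not extend to coarser meshes or induced activity. In very noisy recordings the choice makes little difference, and with doubtful anatomy loose constraints may be preferable.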